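Lysine 66 of HLA-A2, a protein that displays peptides to T cells, is often changed to alanine to prevent recognition. Some T cells respond anyway, probably because receptors differ in their key contacts and a weakened ligand suffices. A disabling mutation borrowed from another context may leave plenty of function behind.

**Exercise**

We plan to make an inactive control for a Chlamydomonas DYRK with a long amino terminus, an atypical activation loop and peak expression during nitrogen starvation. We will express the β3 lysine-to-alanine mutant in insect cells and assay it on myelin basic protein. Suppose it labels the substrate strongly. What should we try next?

**Solution**

This design also imports a mutation on its reputation, although proteins differ in how much they depend on any one residue. The kinase's lysine corresponds to lysine 66, and substrate labelling to the T-cell response. Given the atypical loop, suspect that the mutant itself is working. Blaming a contaminant could waste weeks of purification.

One divergent DYRK stays about half active with this substitution, despite being strongly dominant negative. Much less active variants can lack dominance, so selection must rest on enzyme assays. Mutate the loop tyrosine to phenylalanine and, separately, the atypical loop residues and catalytic aspartate. Compare equal amounts under linear conditions, including wild type and a mock purification. Adopt a well-behaved variant that reads close to the mock.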